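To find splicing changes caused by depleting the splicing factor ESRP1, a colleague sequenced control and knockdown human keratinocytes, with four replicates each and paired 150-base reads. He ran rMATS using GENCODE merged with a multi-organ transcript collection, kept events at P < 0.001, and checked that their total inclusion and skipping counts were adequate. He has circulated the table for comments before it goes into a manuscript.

The detail that stands out is a multi-organ annotation applied to a single cell type. Isoforms that keratinocytes lack still generate rMATS candidates and can markedly enlarge the significant set, contributing genuine events alongside structures missing from the cells. Neither of his filters settles which is which. Absent structures can pass P < 0.001, and a healthy inclusion total may come entirely from one of two junctions.

The essential revision is to verify the two paths individually. He should match each to keratinocyte long reads or independent transcript evidence, or else find split reads for all of its defining junctions. Controls and knockdowns should be combined here, so that knockdown-specific forms count.

He should also reanalyse the existing alignments using isoforms supported in either condition, compare events by coordinates regardless of path labels, and mark those seen only with the merged reference. Marked events with support belong in the paper. For each annotation, he should state the proportion of significant calls lacking support at several read minimums. The headline events need RT-PCR confirmation.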